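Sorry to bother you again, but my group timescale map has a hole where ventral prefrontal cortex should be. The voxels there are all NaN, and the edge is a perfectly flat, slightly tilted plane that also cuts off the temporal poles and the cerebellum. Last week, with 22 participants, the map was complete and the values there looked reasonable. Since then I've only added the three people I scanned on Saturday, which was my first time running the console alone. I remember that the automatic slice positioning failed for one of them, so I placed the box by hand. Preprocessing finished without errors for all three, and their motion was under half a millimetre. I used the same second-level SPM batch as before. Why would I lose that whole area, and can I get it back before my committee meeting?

The hand-placed box almost certainly sat too high and missed the bottom of that person's brain, and yes, you can get your map back today. The flat, tilted plane is the edge of their slice stack. SPM only analyses voxels with data in every participant, so one short scan removes the area for everyone, without any error.

To confirm, open the three new timescale maps and their normalised mean EPIs in Check Reg alongside the group mask.nii. One should end at exactly that plane. Check that person's raw EPI too. If the area is there, it was lost during processing and you can redo that step, but otherwise only a rescan will recover it.

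For the committee, rerun the batch in a fresh directory without that person, and report 24 participants with one excluded for incomplete coverage. Later, you can include them in regional analyses wherever they have coverage. Don't fill the gap with zeros, which would bias the timescales downwards.

It's an easy thing to miss on a first solo session. Next time you position by hand, scroll through the sagittal images to check that the box includes the bottom of both temporal lobes, then inspect a few seconds of test EPI before starting the real run.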